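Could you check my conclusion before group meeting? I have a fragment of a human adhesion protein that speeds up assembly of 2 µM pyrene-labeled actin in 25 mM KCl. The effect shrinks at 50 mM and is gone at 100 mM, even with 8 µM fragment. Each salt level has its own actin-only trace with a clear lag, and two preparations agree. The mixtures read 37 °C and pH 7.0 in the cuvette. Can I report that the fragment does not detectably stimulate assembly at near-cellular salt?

Yes, you can report that. Loss of activity with rising salt can mislead when salt is the only thing brought to cellular levels. Salt weakens electrostatic binding, and a cool, alkaline assay withholds the warmth and lower pH that favor actin assembly. Activated talin and vinculin, for example, can look inactive for that reason. Your mixtures were already at 37 °C and pH 7.0, so that explanation does not apply. Your 25 mM result also shows that the preparations work.

Finish the analysis in the ordinary way. Take the maximum slope of each trace and divide it by the maximum slope of actin alone at the same KCl concentration. Plot that ratio against KCl, showing both preparations and the scatter between repeats. A ratio indistinguishable from one means no detectable stimulation.

State that up to 8 µM fragment did not detectably stimulate assembly in 100 mM KCl at 37 °C and pH 7.0, although it did at low salt. Keep the claim to this fragment and this activity. You have no need to change the buffer.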